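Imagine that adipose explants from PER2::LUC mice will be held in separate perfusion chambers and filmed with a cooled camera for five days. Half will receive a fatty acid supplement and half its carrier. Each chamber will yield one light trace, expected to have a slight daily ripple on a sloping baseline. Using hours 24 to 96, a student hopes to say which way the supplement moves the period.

Question 1. Why is one significant period difference insufficient here?

Answer. When a rhythm is weak and only three cycles are analyzed, the choice of estimator can determine the sign of the effect. A small p-value from troughs does not tell you whether falling crossings would contradict it. The reversal is known in MCF7 Bmal1:luc cells at 50 μM nobiletin with one de-trending method. In perfused tissue, it is a possibility to check.

Question 2. What should the student calculate?

Answer. She should first strip an exponential trend from every raw trace, apply an FFT-based rhythmicity test at p < 0.05, and give the proportion passing per group. Starting again from raw data, she should subtract a 24-hour moving average and apply 3-hour smoothing. Within hours 24 to 96, she fits a damped cosine and finds the mean interval for each of four markers: peaks, troughs, upward mean-crossings and downward mean-crossings. She tests each supplement-minus-carrier difference by shuffling chamber labels 10,000 times, then applies a Bonferroni correction. All five differences go into the report without being averaged.

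Question 3. How should she turn those results into a conclusion?

Answer. Provided both groups are reliably rhythmic, several significant differences of one sign, with none significantly opposed, justify a direction. A lone significant difference is tentative, and none means no change was detected.

Significant differences of opposite sign call for a repeat with only the rhythmic chambers. She should compare signs and magnitudes, because a smaller sample can lose significance anyway. If directions now match, she reports both analyses and treats any effect as tentative. If not, she can try another reporter, or more cycles if the rhythm lasts. Neither result reveals the cause, as filtering may exclude changing waveforms while admitting noisy traces. While significant effects remain opposed, or either group lacks a dependable rhythm, she should write "unresolved" and name no direction.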